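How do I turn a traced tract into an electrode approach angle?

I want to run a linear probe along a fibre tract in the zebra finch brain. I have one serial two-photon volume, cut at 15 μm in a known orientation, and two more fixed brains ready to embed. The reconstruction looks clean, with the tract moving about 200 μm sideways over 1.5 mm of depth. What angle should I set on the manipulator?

**Best answer:** Taking arctan(200/1500) gives nearly 8°, which could steer your probe out of the tract. An unnoticed drift of 2 μm per cut would produce that entire slope. Stage logs would miss specimen movement, and tissue registration confuses drift with real obliquity. Without an independent reference, your existing volume cannot settle this.

Embed the other brains with 90 μm fluorescent agarose beads, enough for a few hundred per plane. Their cross-sections should stack concentrically. Fit their centres, pair nearest neighbours in successive planes, and retain beads spanning at least two physical sections.

For each pair in planes i and j, write r = (x_i − x_j) − (d_i − d_j). Solve for every plane offset d at once by minimising Σr²/(σ_i² + σ_j²), where σ is centre uncertainty, with the first offset zero. Do likewise for y, and check that beads excluded from the fit no longer lean.

Use arctan[(Δy − Δd_y)/Δz], and its x equivalent, when converting to manipulator coordinates. Evidence for drift this large comes from one instrument, so let your beads determine the correction.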